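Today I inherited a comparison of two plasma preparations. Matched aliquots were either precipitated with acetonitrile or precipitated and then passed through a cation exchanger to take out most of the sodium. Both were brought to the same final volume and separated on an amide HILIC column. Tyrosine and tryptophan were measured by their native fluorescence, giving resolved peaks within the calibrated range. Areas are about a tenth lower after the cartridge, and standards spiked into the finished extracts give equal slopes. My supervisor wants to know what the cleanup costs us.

A hasty report could blame these smaller peaks on altered sodium adducts or ion suppression, and so miss an ordinary extraction loss.

I would need to think about those effects if we were using electrospray. In that setting, the sodium band both supplies adducts and suppresses ionization. Removing most of it can enlarge the [M+2Na−H]⁺ peaks of polar amino acids eluting behind it, so area alone cannot tell me recovery.

But these peaks come from fluorescence. Nothing is being sprayed or ionized for detection, and the equal spike slopes tell me that the detector responds alike in both extracts. I can take area as proportional to the amount injected.

I will convert the areas to concentrations with the usual calibration, then calculate 100 × cartridge concentration / precipitated-only concentration for every pair. I will report the mean and its confidence interval for each amino acid, after looking over the extraction blank as always. Recovery relative to precipitation should come to about 90%, and I can tell my supervisor that the cartridge costs roughly a tenth of each analyte.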